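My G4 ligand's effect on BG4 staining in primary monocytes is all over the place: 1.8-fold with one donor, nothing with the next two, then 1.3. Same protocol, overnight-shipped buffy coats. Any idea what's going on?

My best bet is that the cells arrive in different states. Overnight shipping stresses and activates monocytes to varying degrees, which could shift baseline BG4 enough to hide a modest effect. Look first at your raw vehicle values, if imaging settings were fixed. High baselines in the two nonresponders would support this.

These are the causes I'd consider, in order:

1. Shipping has changed the cells or their purity. Aged buffy coats carry more dying cells and granulocytes into the PBMC layer. Request shipment at controlled room temperature, purify with CD14 beads, aim for over 90% viability and purity, and rest the cells for a fixed two hours or so before dosing.

2. The staining varies between runs. If each donor was stained on a different day, donor and batch are confounded. Use single-use aliquots of one BG4 lot, time fixation and permeabilisation exactly, and stain donors together. Measure integrated nuclear intensity in at least 200 cells per condition, since foci merge in small nuclei.

3. The donors really differ in uptake or response. A dose near threshold exaggerates this, so try half and twice your usual concentration, checking viability alongside.

To separate these quickly, thaw PBMCs from a responder and a nonresponder if you banked any, or freeze cells from the next three donors. Treat them side by side with vehicle, your ligand and pyridostatin (10 µM is a reasonable start), include a cell line such as HT1080, and run it twice.

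If the cell line varies too, the problem is technical. If it holds steady while both ligands fail in a donor, suspect that preparation. Check it for activation (TNF in the vehicle medium) even if baseline BG4 is normal, since prior LPS exposure can block pyridostatin's BG4 rise in macrophages, though this may not extend to shipped monocytes. If pyridostatin works and yours repeatedly fails in the same donor, a real difference becomes plausible.

Should it stay noisy, switch to blood processed within a few hours of collection. Your four results also fit a true effect of around 1.3-fold with ordinary scatter, so plan on eight to ten donors, analysed as paired log ratios.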